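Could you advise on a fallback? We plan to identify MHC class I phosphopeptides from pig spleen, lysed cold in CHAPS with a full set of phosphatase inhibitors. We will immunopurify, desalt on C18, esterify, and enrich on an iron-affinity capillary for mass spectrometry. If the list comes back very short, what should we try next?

Most people would suspect dephosphorylation, but your cold, inhibited lysis makes that unlikely. I would ask what survives purification besides the target, since such material can mute a detector. DNA extracted from cat faeces, for instance, can retain PCR inhibitors that conceal parasites.

In human preparations, C18 can lose hydrophilic peptides while keeping detergents and polymers that probably suppress ionization. I suspect that your spleen could look falsely poor for the same reasons.

Split a spiked eluate between C18 and a hydrophilic interaction (HILIC) tip. Load that in 90% acetonitrile with 20 mM ammonium formate, pH 3, and elute with 50% acetonitrile/0.2% acetic acid. If I'm right, it should give stronger standards. Lyse with 100 U/mL Benzonase and 2 mM MgCl₂ to keep DNA from blocking the capillary, and hold both esterification rounds to 15 minutes.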